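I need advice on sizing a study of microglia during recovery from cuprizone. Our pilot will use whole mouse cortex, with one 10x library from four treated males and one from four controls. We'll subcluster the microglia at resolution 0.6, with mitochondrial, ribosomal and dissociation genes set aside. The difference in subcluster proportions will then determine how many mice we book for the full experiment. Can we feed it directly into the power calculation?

Your effect size will depend on categories learned from data in which each group is its own batch. Categories drawn that way can follow batch differences, and then the groups are bound to occupy them unequally. If a microglial subcluster partly reflects the treated library, its enrichment will be overstated. You would book too few mice, perhaps to pursue a state that never reappears.

Settle the clusters before doing the arithmetic. Your exclusions miss Cmss1 and Cdk8, two apparently routine genes that sometimes surge throughout one mouse library and reshape subclusters. List them alongside Gm42418 and Malat1. Search for similar genes while the object still contains every lineage, by calculating treated versus control fold changes within each. Those beyond twofold in a common direction everywhere need review: keep a concerted response, such as interferon signalling, and list the stray, unrelated ones.

Next, request 3,000 variable features for the microglia, subtract the list, and run scaling and PCA on the best 2,000 remaining. Compare this with the original clustering, and use proportions only for states that persist with coherent markers. Even these are rough guides, because two pools can't estimate variation between mice. Allow for a range of variances, and budget for several separate libraries per condition.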